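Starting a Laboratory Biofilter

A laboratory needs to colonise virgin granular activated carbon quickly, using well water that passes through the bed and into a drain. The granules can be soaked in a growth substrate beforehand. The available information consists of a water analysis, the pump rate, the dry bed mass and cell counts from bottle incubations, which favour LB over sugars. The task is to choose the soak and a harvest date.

The usual approach is to adopt the bottle winner, but a bottle holds only one filling's worth of minerals. LB succeeds there because it brings its own nitrogen and phosphorus. A column keeps receiving both, so adsorbed sucrose can support several times more biofilm than LB.

Judge the water by its cumulative delivery. For each element, supply per gram equals concentration × flow × time ÷ dry carbon mass. Compare the eight-day totals with 1.2 mg nitrogen and 0.26 mg phosphorus, a probably generous allowance for 10 mg substrate carbon. If supply falls far short, raise the flow.

With adequate supply, shake each gram in 50 mL of sterile 0.48 g/L sucrose for 24 hours, rinse briefly and pack. Acetate adsorbs poorly and glucose washes off too readily. Harvest around day eight, because the advantage fades and is gone by about two months.

This guidance rests on a single groundwater and may fail with recirculation or water almost devoid of either element. Small flowing columns of each preload will settle doubtful cases.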